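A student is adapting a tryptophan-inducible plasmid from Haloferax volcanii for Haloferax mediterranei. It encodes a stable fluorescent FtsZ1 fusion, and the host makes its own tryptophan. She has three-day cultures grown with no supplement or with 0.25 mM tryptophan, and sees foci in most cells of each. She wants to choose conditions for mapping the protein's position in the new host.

Compare the brightness, number and persistence of the foci before choosing either condition.

Question 1: Why is the share of cells with foci insufficient?

Even leaked protein can assemble into visible spots. In stationary H. volcanii, foci can be equally common with and without induction, yet uninduced cells hold several small ones with about a tenth the brightness of the single induced focus. She should use common, unsaturated settings covering at least that range and record spot count, size and intensity above background.

Question 2: How can she recognize probable aggregates?

She should dilute both cultures, keeping their tryptophan levels unchanged, and image at 0, 6, 12 and 18 hours. Spots from leak should yield to midcell rings and disappear within about 12 hours. Large, bright foci that outlast regrowth suggest inclusion bodies, without proving it. These estimates rest on one fusion in another species, so her own time course must decide.

Question 3: Which cells should she map?

She should use tryptophan-free precultures regrown for 12 to 18 hours, adding at dilution the lowest dose between 0 and 0.25 mM that reveals rings without lasting foci.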